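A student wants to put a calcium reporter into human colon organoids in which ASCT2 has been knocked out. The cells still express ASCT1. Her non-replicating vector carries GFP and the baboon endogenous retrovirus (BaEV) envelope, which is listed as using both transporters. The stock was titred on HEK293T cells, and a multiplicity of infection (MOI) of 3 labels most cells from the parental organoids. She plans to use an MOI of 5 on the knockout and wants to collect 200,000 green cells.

**Question 1. Is raising the MOI from 3 to 5 likely to be enough?**

No. The HEK293T titre mostly measures entry through ASCT2. Human ASCT1 alone admits BaEV vectors so poorly that the effective titre can be a thousandfold lower or worse. She should expect well under 1% green cells. Even strong fusion with envelope-expressing cells would be no reassurance, because fusion does not predict vector entry. The size of the penalty rests on limited evidence from engineered cell lines, so she must check it in her organoids.

**Question 2. How should she find the real efficiency?**

She should test several doses on the exact knockout clone, with parental cells alongside. Cells lacking both transporters provide the background control, and untransduced cells set the gate. All receive identical handling, since spinoculation can raise background to about 0.1%. She should acquire enough events to count about 100 positives, which means 100,000 events at 0.1%.

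After subtracting background to obtain the positive fraction f, she calculates relative efficiency as r = −ln(1 − f)/MOI. She can then predict other doses with f = 1 − exp(−r × MOI), but only within the tested range.

**Question 3. Suppose f is 0.001 at an MOI of 3, her pilot also covered an MOI of 5, and sorting recovers half the positives. What should she do?**

Here r is about 0.00033, so an MOI of 5 gives an f of about 0.0017. The number of cells to sort is yield/(f × recovery), or roughly 240 million. That is impractical for most organoid cultures, and spinoculation would help only severalfold.

Because she only needs to deliver a reporter, she should switch to a VSV-G vector, which does not depend on ASCT2. If BaEV were essential, she could sort a few positives and expand them. She would then recheck receptor expression, because those rare cells may be unrepresentative.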